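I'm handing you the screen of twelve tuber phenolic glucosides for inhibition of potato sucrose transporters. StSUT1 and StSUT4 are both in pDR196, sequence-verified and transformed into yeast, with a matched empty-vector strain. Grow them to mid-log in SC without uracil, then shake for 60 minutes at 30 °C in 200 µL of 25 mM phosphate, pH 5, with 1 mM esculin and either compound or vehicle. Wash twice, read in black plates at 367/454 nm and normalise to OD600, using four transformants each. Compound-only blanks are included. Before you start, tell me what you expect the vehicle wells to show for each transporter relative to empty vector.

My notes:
Esculin is only a stand-in for sucrose, so I need to ask separately whether each protein will carry it. StSUT1 belongs to the type I clade, whose members accept a broad range of glucosides and are the basis of this assay. It reaches the yeast plasma membrane, and pH 5 supplies the proton gradient. An hour at 1 mM should load those cells well.

StSUT4 shares the family name but belongs to type III. Tolerance of a bulky coumarin glucoside varies between clades, so transporting sucrose doesn't guarantee transporting esculin. Members of this clade also tend to have low sucrose affinity and to sit largely in the vacuolar or other internal membranes. Whatever fraction reaches the surface would be working on a low concentration of a doubtful substrate. Correct sequence and a strong promoter fix neither difficulty, and four transformants would just reproduce the same flat result.

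Could the conditions hide uptake in both strains? Esculin fluoresces less in acid, but what I read after washing is inside the cells, and StSUT1 should have ample signal. There's no glucose in the buffer, though freshly harvested mid-log cells should keep enough of a gradient for the hour. Background uptake or sticking ought to be low, and the empty vector measures it. The phenolics might fluoresce or quench, but they aren't in the vehicle wells.

So I expect StSUT1 to be clearly above empty vector, probably severalfold or more, and StSUT4 to be indistinguishable from it or barely higher. I'm very sure of the first and would put the second at about four chances in five. A flat StSUT4 signal would leave nothing to inhibit, and would say nothing about whether the compounds act on it. I'll send that forecast back and run the three strains with vehicle alone before using any glucosides. If StSUT4 gives no window, I'll screen StSUT1 only and report StSUT4 as untestable in this format, pending an assay with labelled sucrose.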